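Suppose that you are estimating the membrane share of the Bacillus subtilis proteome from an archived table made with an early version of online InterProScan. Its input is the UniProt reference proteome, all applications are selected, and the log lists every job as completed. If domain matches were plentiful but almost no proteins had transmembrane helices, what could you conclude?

Model answer. An interrupted batch is the obvious suspect, but the log rules that out.

The estimate counts absent annotations as negatives, for inputs that the service already holds. Where known inputs are answered from a prepared collection, a job can finish successfully without running every requested analysis. Anything excluded from that collection then seems to be excluded from nature.

In this table every protein is a known input. Healthy domain annotation says nothing about whether helices were sought, and the membrane share could be grossly underestimated, with even transporters counted as soluble.

No conclusion about that share is therefore justified. Around 2013, the service could silently withhold transmembrane predictions from sequences identical to UniProt entries, yet supply them after a change of one residue. This was attributed to licensing, and probably arose because precalculated matches lacked TMHMM.

The archived negatives should be relabelled "undetermined". Testing today's website cannot validate them, since the version may differ. Run TMHMM and SignalP directly on the original proteome, separate signal peptides from membrane helices, and recalculate the share, reserving "predicted soluble" for complete sequences in which the predictor ran and found no anchor.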